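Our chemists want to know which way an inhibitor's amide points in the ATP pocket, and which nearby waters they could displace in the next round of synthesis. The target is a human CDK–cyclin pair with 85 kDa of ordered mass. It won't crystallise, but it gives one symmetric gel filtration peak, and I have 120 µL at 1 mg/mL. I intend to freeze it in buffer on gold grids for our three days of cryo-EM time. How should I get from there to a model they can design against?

Placing waters takes a map near 2.5 Å or better in every direction, and that depends on how you freeze. Small CDK–cyclin pairs can lie almost all one way, probably against the air–water interface, however good their gel filtration looks. The ligand density then smears along the viewing direction, and tilting only partly repairs it.

1. Obtain a short, lysine-rich cryo-EM additive peptide, specifically the 21-residue one resembling cyclin B1's amino terminus.
2. On ice, combine 0.4 mg/mL complex with inhibitor and 200 µM peptide. Freeze this alongside a peptide-free aliquot, since evidence for the additive is still thin.
3. Record at least 500 movies of each and refine in 3D. Commit your three days only to a grid with broad angular coverage, even directional resolution and unstreaked density.
4. Collect at 300 kV, allowing for tens of thousands of movies. About 2.3 Å is possible.
5. Before modelling, consider whether any unexplained density is peptide, particularly in substrate-binding grooves.

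Then fit both amide orientations, judge them by density and hydrogen bonding, and give the chemists only waters visible in both half-maps.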